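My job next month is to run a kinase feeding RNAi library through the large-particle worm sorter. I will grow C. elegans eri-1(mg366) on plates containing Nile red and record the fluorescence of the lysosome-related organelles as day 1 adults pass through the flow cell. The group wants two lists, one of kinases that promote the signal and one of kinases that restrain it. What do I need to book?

I need sorter time for N2 as well. It would be easy to fill both lists straight from the screen, expecting only smaller effects in wild type. Many hits do behave that way, but with this stain some change direction between eri-1 and N2, for reasons nobody has pinned down. Sorting more eri-1 worms won't reveal which ones.

So I'll repeat the hits in N2 with four biological replicates, calculate log fold changes against each strain's own empty vector, and plot one strain against the other. Clones that switch sign get a shared session with both strains, stage-matched and fed the same cultures, alongside vector and pgp-2 RNAi, which should dim the signal. I'll also need a microscope to look for arrest and gut damage.

If the switch vanishes in that session, I'll set it aside as a probable run effect. Hits that only shrink go on the lists as usual. Any kinase that still switches in healthy worms gets both results written down and joins a list only after a mutant or rescue shows where it belongs.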